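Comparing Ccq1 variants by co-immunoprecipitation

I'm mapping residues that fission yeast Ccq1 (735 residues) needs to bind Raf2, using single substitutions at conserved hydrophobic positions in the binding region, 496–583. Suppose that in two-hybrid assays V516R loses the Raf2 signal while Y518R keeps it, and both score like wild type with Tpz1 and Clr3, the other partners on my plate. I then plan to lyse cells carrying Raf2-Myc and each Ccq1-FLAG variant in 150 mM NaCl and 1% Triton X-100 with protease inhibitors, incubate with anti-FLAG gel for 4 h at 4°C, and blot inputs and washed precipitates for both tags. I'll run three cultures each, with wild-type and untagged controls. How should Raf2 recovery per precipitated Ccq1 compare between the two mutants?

Anti-FLAG gel captures Ccq1 through its tag, and Raf2-Myc survives the washes only if it remains associated. Dividing the precipitated Myc signal by the precipitated FLAG signal therefore measures association while correcting for differences in Ccq1 abundance and capture.

An arginine at a hydrophobic position could also lower that ratio by misfolding Ccq1 as a whole. That should damage its other interactions too, however, and V516R scores like wild type with both Tpz1 and Clr3. General misfolding is therefore an unlikely explanation, and the two-hybrid result points to a local defect in the Raf2-binding region. Y518R shows that the region can tolerate an arginine just two residues away.

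Expect V516R to recover much less Raf2 per precipitated Ccq1 than Y518R, probably close to the untagged background, while Y518R should be near wild type. With comparable Raf2 inputs, that pattern across your three cultures would show that V516 is needed for association with Raf2 in fission yeast, whereas the tyrosine at 518 is largely dispensable.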